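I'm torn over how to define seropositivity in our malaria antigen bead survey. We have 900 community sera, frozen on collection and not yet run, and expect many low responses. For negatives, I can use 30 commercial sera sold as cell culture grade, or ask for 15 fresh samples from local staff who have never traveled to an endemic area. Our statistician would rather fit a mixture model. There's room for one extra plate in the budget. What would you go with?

I'd ask for the 15 fresh staff samples and use them to anchor your statistician's mixture model. With many low responses, the positive and negative distributions may overlap too much for a model alone, while 15 negatives are too few for a precise cutoff.

Collect them with consent and ethics approval, and process and freeze them exactly like the survey sera. Cell culture sera are often pooled or heat-inactivated, which can shrink their spread or shift their background, giving you a misleading cutoff.

Run the extra plate first, with the staff sera, about 25 survey sera spanning likely exposure, blanks and a positive pool titration, all in duplicate. Include a bead carrying BSA or your antigens' fusion tag to flag nonspecific binding. Then carry the same positive and negative controls on every survey plate.

Promptly frozen serum retains complement, which can mask weak responses at low dilutions. This varies between assays and may not affect yours, so check on that first plate by making one well of each serum pair an aliquot heated at 56°C for 30 minutes before dilution. Only if that separates weak positives from the staff better, heat all sera and set cutoffs from heated negatives.

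Fit the model to log MFI for each antigen, and check that the staff fall within its lower component. If the components separate well, use that component's mean plus three standard deviations. If they don't, use the same rule on the staff values, call it provisional, and make continuous antibody levels your main analysis.

Agree on these rules beforehand and report prevalence under both cutoffs. Unexposed adults can have lower background than endemic communities, so young children from your lowest transmission area make a useful cross-check.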